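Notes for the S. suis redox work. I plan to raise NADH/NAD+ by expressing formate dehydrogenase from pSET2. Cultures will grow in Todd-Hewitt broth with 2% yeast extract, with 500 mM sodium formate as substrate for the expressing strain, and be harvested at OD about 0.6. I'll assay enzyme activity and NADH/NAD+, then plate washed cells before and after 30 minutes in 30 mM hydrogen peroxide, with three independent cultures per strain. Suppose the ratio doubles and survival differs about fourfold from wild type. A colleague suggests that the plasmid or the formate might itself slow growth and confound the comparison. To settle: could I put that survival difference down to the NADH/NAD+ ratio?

I need to consider what separates these cultures besides their NADH/NAD+ ratio. The plasmid is one difference, since its maintenance, enzyme expression and any selective antibiotic could alter stress tolerance. I'd expect a modest burden, probably insufficient alone for a fourfold effect, and an empty vector would check much of it.

The formate worries me far more. At 500 mM, sodium formate adds roughly 1 osmol per litre, making the broth around three to four times its usual osmolarity, and only the expressing strain receives it. As fermentation acidifies the medium, more formic acid can also enter the cells. I'd expect substantially slower growth and a stress response, which could readily shift peroxide survival severalfold through either cross-protection or injury. Harvesting at equal OD doesn't equalize that history, and washing doesn't erase it. Washing into dilute buffer also gives only these cells a large osmotic downshock. Counting before peroxide corrects for cells already killed, but not for survivors left more fragile.

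So no, I couldn't attribute the fourfold difference to the ratio, even with confirmed enzyme activity. I'd compare active enzyme with empty vector, or preferably a catalytically inactive version, each with and without formate and under identical selection. I'd titrate formate down to the lowest concentration that shifts the ratio, include equimolar NaCl, use osmotically matched washes and record growth rates. If survival tracks the ratio specifically with active enzyme plus formate, and reverses when an NADH oxidase lowers it, the attribution becomes credible.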